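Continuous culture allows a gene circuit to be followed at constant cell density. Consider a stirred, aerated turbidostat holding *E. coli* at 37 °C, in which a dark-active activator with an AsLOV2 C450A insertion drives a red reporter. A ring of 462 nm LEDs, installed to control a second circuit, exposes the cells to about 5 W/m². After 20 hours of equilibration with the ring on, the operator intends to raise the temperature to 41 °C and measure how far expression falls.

The equilibration is also a long light exposure: 5 W/m² × 72,000 s gives 360 kJ/m². Although C450A prevents photoadduct formation and tolerates brief handling light, such a dose can switch the domain even with good aeration. Expect the reporter to be low before heating begins, leaving little thermal response to see. Run both the equilibration and the temperature step in darkness. Because sensitivity is not established for every construct or vessel, test the ring separately by comparing lit and dark cultures at a measured 37 °C.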